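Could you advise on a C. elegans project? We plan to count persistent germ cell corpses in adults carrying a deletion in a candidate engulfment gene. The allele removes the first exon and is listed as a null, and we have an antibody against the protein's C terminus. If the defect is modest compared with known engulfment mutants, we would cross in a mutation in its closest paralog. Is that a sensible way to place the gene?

Establish what your allele leaves behind first, because losing a first exon may spare downstream products. The warning comes from adult fly heads, where the accepted null drpr^Δ5 gives bands matching short Draper isoforms despite blank brain staining, and the frameshift drpr^CR1 retains short isoforms. Those leftovers have not been shown to soften a phenotype, and your worm allele needs its own check. I would start here.

1. Blot mutant and wild-type adults at the age you will score, looking below the full-length band as well. Add a confirmed protein null, if available, to identify background. Your antibody will miss fragments lacking the C terminus, and total mRNA cannot replace the blot.
2. Put the allele over a deficiency spanning the gene. Count corpses in these worms, homozygotes and wild type in parallel. An increase over the deficiency suggests remaining function, though equal counts do not rule it out.
3. If corpses increase, try a deletion of the entire coding region first. Confirm protein loss and count again.

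Make the paralog double mutant if the defect stays modest in a verified null.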